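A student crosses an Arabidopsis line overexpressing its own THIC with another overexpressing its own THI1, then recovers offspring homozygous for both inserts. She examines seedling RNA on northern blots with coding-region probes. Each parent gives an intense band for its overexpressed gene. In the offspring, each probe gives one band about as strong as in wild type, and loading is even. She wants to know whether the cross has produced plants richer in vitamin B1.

**1. Do the ordinary bands show that the cross failed?**

No. Each probe binds native and transgenic RNA, and similarly sized messages run together. With both inserts present, native expression apparently falls, so totals can look normal while free thiamin increases over tenfold. THIC has a riboswitch responsive to thiamin pyrophosphate (TPP), whereas THI1 seems to decline without one. She should keep the offspring.

**2. How can she tell whether the inserts are active?**

She should reprobe for a transcribed region unique to each construct, confirm an empty wild-type lane, and compare intensities with a weak, verified overexpressor. Evidence for native repression is indirect, but probes against native-only untranslated regions would test it.

**3. What settles the vitamin question?**

She needs separate LC–MS/MS values for free thiamin, thiamin monophosphate and TPP, from seedlings harvested with the RNA samples at a fixed time. She should report both free thiamin and the molar sum, because thiamin can rise while TPP falls, leaving total B1 unchanged. Wild-type metabolites combined with missing construct bands would suggest silencing.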